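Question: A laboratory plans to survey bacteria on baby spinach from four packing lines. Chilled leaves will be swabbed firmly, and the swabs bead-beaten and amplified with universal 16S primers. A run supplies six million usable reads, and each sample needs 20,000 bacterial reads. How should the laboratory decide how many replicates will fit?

Model answer: Force is being applied to a host that shares the target gene. Any cells broken can contribute template, so total output overstates useful output. Spinach chloroplasts would consume reads here, and the apparent capacity of 300 samples would leave replicates too shallow.

Capacity is 300 × (1 − f), where f is the chloroplast fraction, so the recovery method must be settled first. On some seaweeds, washing lowers f relative to swabbing, probably by injuring fewer cells, and bead-free kits tend to help. Spinach needs its own test.

In triplicate, compare the planned method with a two-hour shake in buffered saline containing 1% detergent–enzyme biofilm remover. Clear the wash at 300 × g for 15 minutes, pellet bacteria at 10,000 × g for 10, and extract without beads. Set replication from the better method's f. A value of 0.2 would allow at most 240 libraries, including blanks.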